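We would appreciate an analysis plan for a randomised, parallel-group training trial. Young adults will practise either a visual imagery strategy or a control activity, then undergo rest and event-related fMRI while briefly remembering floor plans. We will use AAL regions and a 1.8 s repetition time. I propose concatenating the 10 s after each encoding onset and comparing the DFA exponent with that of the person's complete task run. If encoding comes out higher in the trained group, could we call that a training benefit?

Expect that increase in your controls as well. In young adults' visual working-memory fMRI with these settings, concatenating phase-locked segments generally raises the exponent above the complete run's. It cannot be read as an effect of encoding or of training. Your evidence has to come from comparing the two arms after identical processing.

Average preprocessed BOLD within regions, then join the same number of 10 s encoding segments in order for everyone. Sixty, or about 400 points, is a reasonable start. For a resting reference, shuffle an equal duration cut into nonoverlapping 10 s pieces. Most of the gap between intact task and intact rest will probably be gone in these series.

Use quadratic DFA with windows from both ends. Average each participant's fluctuation functions across sessions by region and condition, and fit one common range of small scales. Examine regional results alongside the global one, since local differences can be much larger.

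Register the trained-minus-control difference in spliced encoding exponents as your primary outcome, and describe it as a group difference without claiming altered fractal dynamics.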